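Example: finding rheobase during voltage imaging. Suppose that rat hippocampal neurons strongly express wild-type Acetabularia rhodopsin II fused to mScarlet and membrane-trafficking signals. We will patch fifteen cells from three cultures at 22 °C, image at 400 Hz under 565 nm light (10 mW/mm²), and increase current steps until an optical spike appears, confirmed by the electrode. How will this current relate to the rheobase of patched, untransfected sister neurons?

The injected current measures ordinary rheobase only if imaging adds no appreciable current of its own. Wild-type Acetabularia rhodopsin II is a light-driven outward proton pump. Voltage indicators derived from it carry mutations, notably at the proton acceptor D81, that suppress pumping. This construct lacks them, and 565 nm light falls well within its absorption band.

Strong expression, efficient trafficking and 10 mW/mm² should therefore produce a sustained hyperpolarising current, roughly tens of picoamps and possibly more. For illustration, 30 pA across 300 MΩ shifts the membrane by 9 mV. Rheobase in these cultures is itself roughly tens to a couple of hundred picoamps, so the error is substantial. Electrical confirmation establishes that a spike is real but does not remove this offset. Missed optical spikes are a lesser concern, because spikes are broad at 22 °C and the electrode would reveal any misses.

The measured current will most likely exceed the rheobase of untransfected sisters, by approximately the pump current near threshold. Measuring electrical rheobase in each cell with the light off and on will quantify the shift, while comparing dark values with the sisters will reveal any effect of expression itself. For optical rheobase measurements, a non-pumping variant should be used.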